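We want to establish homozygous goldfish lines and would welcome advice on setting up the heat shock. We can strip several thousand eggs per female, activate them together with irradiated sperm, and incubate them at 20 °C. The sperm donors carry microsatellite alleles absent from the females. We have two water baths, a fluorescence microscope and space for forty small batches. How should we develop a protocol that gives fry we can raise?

Stray paternal inheritance is what people usually ask about, and your microsatellites will reveal it. The harder part is that one pulse must both disrupt a division and leave the egg able to build an animal. These outcomes can vary separately as the egg moves through its first cycle. If you tune the pulse by doubled embryos alone, or test only a few scattered times, you could settle on an efficient protocol that yields sickly fry.

Zebrafish show the danger. Their health depends on the stage heated, and neither doubling rate nor which cleavage stalls predicts it. Tolerance is greatest for about two minutes after pronuclear fusion and before prophase, around 18 minutes at 28 °C, between the customary 13 and 22. With no known cause, I can't promise that goldfish share this window.

To find out, fix unshocked eggs at short intervals up to first cleavage, and stain DNA and tubulin. Take a published goldfish shock temperature and duration, and hold them constant. Shock siblings at two-minute steps around the end of fusion, adding the published start time, and repeat across several females. Confirm ploidy, and choose the time giving the most normal swimming diploids per treated egg.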